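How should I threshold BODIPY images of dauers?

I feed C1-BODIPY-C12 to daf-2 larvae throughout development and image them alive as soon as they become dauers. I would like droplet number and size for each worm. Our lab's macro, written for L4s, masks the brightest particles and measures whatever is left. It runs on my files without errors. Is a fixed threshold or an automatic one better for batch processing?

Switch off the masking step first, because it matters more than your choice of threshold. It makes sense in L4s, where fed C1-BODIPY-C12 marks gut granules strongly and droplets weakly. In daf-2 animals that have just become dauers, the bright round particles are mostly lipid droplets, so the macro is deleting what you want to count.

You can test this on your own microscope. Raise your strain alongside the same background carrying glo-4, which removes gut granules. Give both the dye from L1 and image both on dauer day 0, roughly 48 hours after shifting L1s to 25°C, without changing any settings. If the double mutant shows much the same pattern, granules are a minor contributor. You can then segment the bright particles with one consistent rule across groups. If it loses them, they were probably granules, so use fixed BODIPY or Oil Red O instead.

The evidence here is narrow and gives no exact droplet fraction. Repeat the control if you change dauer age, induction method or dye.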